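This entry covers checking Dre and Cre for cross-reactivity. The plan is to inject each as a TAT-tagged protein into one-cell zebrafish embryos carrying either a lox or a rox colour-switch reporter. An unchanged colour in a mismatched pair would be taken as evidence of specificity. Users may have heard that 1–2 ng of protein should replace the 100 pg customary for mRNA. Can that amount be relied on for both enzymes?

1. Start Cre at 2 nL of 1 µg/µL, into the cell. At 100 pg, TAT-Cre delivers too little enzyme for detectable recombination, which would mimic specificity. About 1 ng fully converts most healthy larvae.
2. Compare 0.5, 1, 2 and 5 ng of each enzyme on its own reporter, beside mock injections. Your Cre lot may differ, and Dre could need quite another amount.
3. Score loss of the original colour, since mosaics also gain the new one.
4. Test mismatched pairs at the dose giving each enzyme the most healthy, fully converted larvae.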